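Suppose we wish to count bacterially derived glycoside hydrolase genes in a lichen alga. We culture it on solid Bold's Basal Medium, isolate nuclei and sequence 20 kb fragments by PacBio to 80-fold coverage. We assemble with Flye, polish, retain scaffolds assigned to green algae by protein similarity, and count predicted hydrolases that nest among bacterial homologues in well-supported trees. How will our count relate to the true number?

The obvious reading is that our count will be close to the true number. An algal genome sequenced to 80-fold coverage with long reads should assemble nearly completely, and a hydrolase that lies on an algal scaffold yet nests firmly among bacterial homologues is just what horizontal transfer would leave behind.

What could undo this is bacterial DNA in the sample. Algae isolated from lichens can carry bacteria into culture, and a contaminant's hydrolase would also group with bacteria, so the trees alone cannot tell the two apart. To inflate the count, however, that gene must either survive the scaffold filter on a bacterial contig or be wrongly joined to algal sequence.

Neither route is likely here. Bold's Basal Medium is a mineral medium that gives bacteria little to grow on, and isolating nuclei depletes them further. Any that remain should assemble into their own contigs. At roughly one gene per kilobase, even a 20 kb bacterial fragment carries about twenty genes with bacterial matches, so it would not be assigned to green algae. A false join is also hard to sustain. A hydrolase gene is only a few kilobases long, so dozens of reads should span it together with its flanking DNA. An occasional chimeric read has a unique junction and is outvoted by the others, and Flye builds its assembly from connections that multiple reads support. A bacterial-type gene sitting among algal genes in such an assembly is therefore very likely to be part of the algal chromosome.

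The obvious reading holds. Our count should match the true number of recognisable, bacterially derived hydrolase genes or come close to it. Requiring well-supported trees may leave out the odd ancient or highly diverged transfer, but contamination should add few or none.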